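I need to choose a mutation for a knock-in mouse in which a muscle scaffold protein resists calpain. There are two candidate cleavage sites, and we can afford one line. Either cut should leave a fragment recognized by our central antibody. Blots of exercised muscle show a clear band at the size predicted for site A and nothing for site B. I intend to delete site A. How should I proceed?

Hold the order until you know that your blot could detect product B. Fragments with the same complete epitope can give very unequal signals, so you could delete A and leave the main cut intact. How often this happens is unknown, but checking costs far less than a mouse line.

1. Treat purified scaffold with 0.01, 0.1, 1 and 10 U/ml calpain.
2. Compare Coomassie staining with blots of the same digests, adding antibodies against both ends. Assign products by mass spectrometry, since migration can mislead. Look above all for a product B that stains well and blots poorly.
3. Within linear ranges, estimate each product's response as blot intensity × sequence-calculated mass/stain intensity.
4. Dilute digest into denatured muscle lysate to verify those responses and B's detection limit. Band A cannot serve as that control.
5. Divide the muscle signals by their responses. If B is hard to detect, use another antibody or targeted mass spectrometry. Cleavage in a tube does not establish cleavage in muscle.

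Then choose the site, and confirm that deleting about six surrounding residues blocks cleavage before ordering.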